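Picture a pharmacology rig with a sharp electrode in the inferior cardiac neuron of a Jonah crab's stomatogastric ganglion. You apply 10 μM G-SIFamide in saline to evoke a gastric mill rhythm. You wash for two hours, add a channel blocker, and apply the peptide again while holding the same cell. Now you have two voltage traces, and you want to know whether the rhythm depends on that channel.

Your traces come from a fresh circuit and an already desensitized one. At this concentration, one application suppresses gastric mill activation for hours, so even a useless blocker looks effective. And because the peptide still quickens the pyloric rhythm, the block even looks selective.

So randomize fresh ganglia to blocker or vehicle, and give each the peptide once. Count inferior cardiac bursts that last at least a second and interrupt pyloric cycling, since gastric neuron alternation is an unreliable guide. Then compare the groups, with one count per ganglion.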